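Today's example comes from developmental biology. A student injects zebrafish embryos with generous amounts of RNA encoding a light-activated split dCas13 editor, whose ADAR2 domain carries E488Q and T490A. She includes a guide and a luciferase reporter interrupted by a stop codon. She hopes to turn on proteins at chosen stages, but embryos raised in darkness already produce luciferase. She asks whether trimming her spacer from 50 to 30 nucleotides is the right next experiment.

Ask yourselves what the light actually switches. It switches recruitment. The deaminase works all along, and an abundant hyperactive one can repair that stop codon with no guide. The guide typically adds only a little, so trimming it may sacrifice induced editing and leave most of the glow.

She should inject reporter alone, which we call R, and reporter plus the deaminase half, A. Adding the guide gives G, and the whole system gives D in darkness and L in light. She must match deaminase expression and normalize to a control luciferase.

Now, A minus R estimates unguided editing, G minus A the guide's share, and D minus G reassembly. If A minus R makes up most of D minus R, she should compare wild-type and hyperactive enzymes. Her double mutant tends to raise leak along with activity. She wants the best L over D that still edits enough, and she can tune spacers afterward.

Our expectation comes from one reporter under transient overexpression, so let those controls tell her whether embryos agree.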